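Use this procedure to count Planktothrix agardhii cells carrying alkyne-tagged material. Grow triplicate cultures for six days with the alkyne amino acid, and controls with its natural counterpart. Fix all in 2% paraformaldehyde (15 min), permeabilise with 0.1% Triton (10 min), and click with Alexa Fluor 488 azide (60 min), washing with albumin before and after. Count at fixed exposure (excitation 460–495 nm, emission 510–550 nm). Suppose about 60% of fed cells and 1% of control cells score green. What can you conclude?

The obvious worry with a cyanobacterium is pigment fluorescence, but chlorophyll and phycocyanin emit mainly at about 650–700 nm, well outside your 510–550 nm window, and P. agardhii typically has little or no phycoerythrin. Any residual green fluorescence or stuck dye should also appear in your controls, which had the same fixation, click reaction and exposure. They score 1%, so feeding would have to raise false positives about sixtyfold. Severely stressed cells can turn greener, but that is an unlikely explanation if the fed cultures grew and kept their pigment normally.

Dye supply is unlikely to limit you, since even a few micromolar azide provides roughly 10¹⁴ molecules per 100 µL, or 10⁸ per cell for a million cells. Uneven permeabilisation or loss of small peptides during washing could hide some positives, which would lower your count.

You can conclude that about 60% of fed cells retain detectable alkyne-tagged material, against a background near 1%. The remainder may carry label below your threshold. The signal does not identify the molecule, which could be peptide, protein or some fixed precursor, so assigning it to a particular product would require mass spectrometry.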